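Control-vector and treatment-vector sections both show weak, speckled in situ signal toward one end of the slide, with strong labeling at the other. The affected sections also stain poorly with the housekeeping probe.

This is most likely a slide-processing artifact, since the housekeeping probe fails in the same place regardless of vector.

- Uneven coverage or drying is likeliest. Level the tray, redraw the barrier, cover every section generously and keep the chamber humid.
- Uneven pretreatment comes next. Submerge all sections during fixation and retrieval, and apply protease evenly.
- Poor tissue preservation is possible if the weak sections share an animal or anatomical level.

Rerun spare sections with the housekeeping probe, reversing their mounting order if you can. If weakness stays at the same slide end, fix the handling. If it follows the tissue, adjust retrieval and protease or use another block. Exclude the affected sections from quantification, because weak signal there cannot be read as low transduction.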